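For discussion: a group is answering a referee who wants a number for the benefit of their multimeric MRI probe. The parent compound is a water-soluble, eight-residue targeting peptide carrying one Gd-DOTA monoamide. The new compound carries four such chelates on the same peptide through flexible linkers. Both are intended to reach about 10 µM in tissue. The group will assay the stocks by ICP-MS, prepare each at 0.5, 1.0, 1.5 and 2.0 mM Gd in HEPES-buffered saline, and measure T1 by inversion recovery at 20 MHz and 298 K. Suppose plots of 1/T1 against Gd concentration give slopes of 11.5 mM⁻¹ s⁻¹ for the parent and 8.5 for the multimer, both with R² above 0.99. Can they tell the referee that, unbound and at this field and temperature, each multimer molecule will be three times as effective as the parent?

The arithmetic is correct. Four chelates at 8.5 give 34 mM⁻¹ s⁻¹ per molecule, almost exactly three times 11.5. The claim also requires, however, that slopes measured at millimolar concentration describe the molecules present at 10 µM.

Concentration error is an unlikely problem given ICP-MS, and HEPES-buffered saline contains nothing that should bind these chelates appreciably. Flexible linkers could explain why the multimer gains little per gadolinium, but they do not readily explain why it is worse than the parent. At 20 MHz, slower tumbling generally raises relaxivity, so the larger molecule should roughly match or exceed the smaller one. Typical values are about 4 to 5 for a small Gd-DOTA monoamide and perhaps 6 to 8 on a short peptide. The multimer is therefore plausible, while the parent is unexpectedly high.

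Free gadolinium is a poor explanation, since the aqua ion has a relaxivity of only about that size and would have to account for most of the metal. An unusually rigid attachment or extra second-sphere water is possible. A more economical explanation is that the parent self-associates and tumbles slowly, while four bulky hydrophilic chelates suppress association in the multimer. Water solubility does not exclude small aggregates. Nor does the high R², because association that is largely complete below 0.5 mM would give a straight line across all four points. The lowest point is fifty times the intended parent concentration.

Aggregation is only an inference, but if the parent dissociates on dilution, its relaxivity would fall and the multimer's true advantage would exceed threefold. Testing this is cheap. At 10 µM, a relaxivity of 11.5 adds 0.115 s⁻¹ to a typical buffer rate of about 0.4 s⁻¹, so a substantial fall should be measurable with careful replicates.

The group should not yet make the general claim, and there is good reason to doubt that threefold will hold on dilution. They should measure both compounds down to about 10 µM of molecule against a temperature-matched buffer blank, and give the referee the per-molecule ratio obtained there.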